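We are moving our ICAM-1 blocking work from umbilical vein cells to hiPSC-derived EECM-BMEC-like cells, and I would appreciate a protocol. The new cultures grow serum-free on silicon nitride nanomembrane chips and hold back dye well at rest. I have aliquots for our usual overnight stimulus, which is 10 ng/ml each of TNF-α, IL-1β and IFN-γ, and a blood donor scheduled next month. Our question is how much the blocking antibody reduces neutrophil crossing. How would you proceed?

Find the dose again, starting ten thousand times below your usual one. In these cultures, about 10 pg/ml of each cytokine activates the cells overnight, 25 pg/ml breaks most barriers, and 50 to 100 pg/ml removes cells. At 10 ng/ml, your antibody could appear useless because neutrophils have little endothelium left to cross.

1. Give replicate chips 0, 1, 10, 25, 50 or 100 pg/ml of each cytokine for 16 to 20 hours in your assay medium. Dose apically throughout, since basal dosing tends to recruit fewer neutrophils.
2. Before any assay or fixation, survey the whole membrane by phase contrast. Record gaps as smaller or larger than a cell. Holes first noticed after staining are easily blamed on handling.
3. Measure lucifer yellow passage for one hour to catch invisible leaks. Calculate Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Obtain Pm from coated, cell-free chips, then use 1/Pe = 1/Ps − 1/Pm.
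4. Express Pe in units of 10⁻³ cm/min. Call values up to 0.6 tight, those from 0.6 to 1.5 leaky, and higher ones disrupted. Resting controls should sit near 0.4. List chips too damaged to measure, or you will understate injury.
5. Normalize ICAM-1 staining to same-day controls and count nuclei. A rise of roughly half, with nuclei retained, is a reasonable expectation at a useful dose.
6. Test the antibody against its isotype control at a dose that activates while preserving coverage, probably 10 pg/ml. Large gaps may also erase the chemokine gradients that guide neutrophils.

These doses come from one stem cell line, and the cause of the sensitivity is untested. Trust your own pilot, and repeat it if you introduce serum, flow or another line.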